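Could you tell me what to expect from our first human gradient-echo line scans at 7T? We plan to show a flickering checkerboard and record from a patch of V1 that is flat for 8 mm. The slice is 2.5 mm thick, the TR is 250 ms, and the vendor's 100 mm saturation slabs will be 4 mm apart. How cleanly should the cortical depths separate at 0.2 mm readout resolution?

What catches my eye is that each suppressed region is twenty-five times as wide as the one you're keeping. An RF pulse's edge stretches along with the region it selects, so a modest fraction of a slab can exceed the whole gap. Signal will survive beneath both of your slabs, and any from beyond the flat patch can land at the wrong depth. Expect a smoother profile than 0.2 mm suggests, perhaps enough to hide a middle-layer peak.

Your line is likely to be far wider than 4 mm, but I can't give its width. Some installations get 7–9 mm with your setting. Others need overlapping slabs to do as well, and the reason isn't established.

Acquire phase-encoded images at your functional timing, one without saturation and the rest stepping down from +4 mm. Average about ten cross-line profiles per setting, and read off the half-maximum width and retained centre signal. Enter overlap only while that signal suffices, because narrowing eats into it. Keep the narrowest setting with adequate temporal SNR. If it overruns your patch, sharp, thin inner bands with thick outer ones can bring it to about 4 mm.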